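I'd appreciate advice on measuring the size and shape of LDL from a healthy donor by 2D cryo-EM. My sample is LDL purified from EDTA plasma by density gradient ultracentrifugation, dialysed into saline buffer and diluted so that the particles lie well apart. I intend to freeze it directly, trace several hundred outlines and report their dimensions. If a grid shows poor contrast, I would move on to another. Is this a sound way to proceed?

The usual approach is to freeze the sample, pick the clearest grids and measure what you see. Its flaw appears with whole human plasma washed on a 100 kDa filter, where, going by a modest amount of visual evidence, the field is densely grainy and LDL is indistinct even though VLDL shows up.

That flaw does not touch your experiment. Your gradient has separated LDL from the bulk proteins and HDL, the particles are uncrowded, and they never meet an ultrafiltration membrane. Purified LDL is visible on cryo-EM grids, so proceed normally.

1. Keep the dialysed stock refrigerated until the session, and mix it gently before use.
2. Glow-discharge holey grids and put roughly 3 µL on each.
3. Blot at high humidity and vitrify in liquid ethane. Vary the blotting time between grids, and store them under liquid nitrogen.
4. Survey each grid for thin, vitreous ice. Thick ice, ice crystals and surface contamination are all ordinary reasons to move to the next one.
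5. Record low-dose movies from holes in several squares. Use a calibrated pixel size and enough defocus to show the edges of particles about 20 nm wide.
6. Align the movie frames, estimate the defocus, and drop images spoiled by drift.
7. Trace every whole, separate particle in the selected fields, using one edge criterion throughout. Leave out those cut by the image border.
8. Multiply the longest and shortest widths by the pixel size, and divide the first by the second to get an aspect ratio. Describe these as projected dimensions, since each particle is seen from one direction.

Go ahead with the dialysed sample, and report the median and spread of both widths and the aspect ratio for your several hundred particles.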